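## A digest and wash after lysis gives cleaner PorK/N rings

PorK and PorN form a large ring in the envelope of *Porphyromonas gingivalis*. In at least one strain lacking gingipain proteases and anionic lipopolysaccharide, they dominate their CsCl gradient fraction under a protocol that applies lysozyme after detergent lysis. Under a type III needle-complex protocol, which applies lysozyme before lysis, they are minor components.

Borrowing that established protocol leaves the rings swamped by OmpA-like proteins. Some run at about 40 and 60 kDa, near the PorN (45 kDa) and PorK (60 kDa) bands, so identify bands by mass spectrometry.

The main contaminants share a peptidoglycan-binding domain, so surviving cell wall likely holds them in large particles. Whether lysis improves lysozyme's access is unproven, and the warm detergent, salt and EDTA wash could instead be what removes them. Use the whole sequence below, which works either way.

## Lyse, pellet, digest and pellet again

1. Lyse for 45 min on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), protease inhibitors and Benzonase.
2. Clarify at 10,000 × g for 25 min.
3. Spin the supernatant at 142,000 × g for 40 min.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Digest with 0.5 mg/mL lysozyme for 15 min at 37 °C.
5. Pellet again at 142,000 × g for 40 min.

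Then run a gradient. One workable recipe uses 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM for resuspension, followed by 30% w/v CsCl at 214,200 × g for 17 h. Dilute fractions in that buffer with 0.5% DDM, then pellet at 543,200 × g for 30 min.

Expect minor additional proteins, some aggregation and possibly some PorN degradation. Rings emerge paired in DDM, possibly as an artefact. The inner-membrane proteins PorL and PorM are not recovered.

## Other strains and complexes

Late digestion also recovers rings from some other *P. gingivalis* strains, including a wild type with the detergent LDAO replacing DDM. Its purity advantage is unproven in those strains and for other complexes or species.

For another large complex swamped by OmpA-like proteins, try steps 1–5 on a small portion. Run equal proportions of both high-speed pellets and the last supernatant on one gel, tracking your target by immunoblot or mass spectrometry. If contaminants move into the supernatant while your target stays pelleted and full-length, scale up. Otherwise, try more digestion or another detergent for persistent contaminants, or a cooler incubation or milder buffer for a lost or clipped target.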